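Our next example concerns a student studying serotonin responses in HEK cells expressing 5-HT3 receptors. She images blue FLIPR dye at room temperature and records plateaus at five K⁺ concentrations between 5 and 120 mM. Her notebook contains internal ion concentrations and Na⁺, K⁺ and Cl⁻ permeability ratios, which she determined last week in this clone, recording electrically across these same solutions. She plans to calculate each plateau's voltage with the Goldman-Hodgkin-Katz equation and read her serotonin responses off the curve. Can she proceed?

Think about when a potassium calibration misleads us. Borrowed permeabilities can squeeze the voltage axis and make responses look small, while assuming pure Nernst behaviour can stretch it and make them look large. Both errors come from guessing how the membrane behaves.

Her permeabilities, however, were measured in her own cells and solutions, so she can go ahead. She calculates the Goldman voltages, regresses background-corrected ln(F/F0) on them, and divides each serotonin response's ln(F/F0) by that slope. The result is the change in millivolts, just as she planned.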